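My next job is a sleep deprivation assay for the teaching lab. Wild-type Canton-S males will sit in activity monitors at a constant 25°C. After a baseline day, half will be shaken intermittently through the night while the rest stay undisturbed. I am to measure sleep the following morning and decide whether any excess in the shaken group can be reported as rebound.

Use the standard rebound analysis. For each fly I'll subtract baseline morning sleep from sleep over the same hours after shaking, then compare that change between shaken and undisturbed groups. I'll also confirm from the overnight records that the shaking really kept them awake.

I would need more if I were changing sleep by activating a Gal4 pattern that spans brain and ventral nerve cord. With one such sleep-promoting driver, males in constant darkness gain sleep during activation and lose it afterward, but the loss requires cells that the gain does not. The cord suppressor tsh-Gal80 removes the second effect and spares the first. In that kind of experiment I would repeat the activation with tsh-Gal80 and score both phases before speaking of homeostasis.

These flies are wild type, though. No driver-labelled cells are being activated, Gal80 would have no Gal4 to repress, and I am not crediting any particular neurons. I'll set up the two groups as planned and report extra sleep after verified deprivation as rebound.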